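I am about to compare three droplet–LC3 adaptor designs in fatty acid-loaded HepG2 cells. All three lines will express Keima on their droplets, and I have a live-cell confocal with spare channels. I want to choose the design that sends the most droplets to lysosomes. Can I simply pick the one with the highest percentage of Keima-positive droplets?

Check what Keima detects first. Tethering in HepG2 cells lowers lysosomal acidity signals and drives triglyceride out by lysosomal exocytosis, and the odds are that your percentage undercounts delivery. Add tagged LAMP1 and a neutral lipid stain, then find the fraction of fully enclosed droplets that are Keima-positive for each design. Enclosed negatives were delivered too. If there are many, try counting by enclosure. Measure triglyceride in cells and medium as well. Pick on Keima alone only if it catches nearly all enclosed droplets in every line and export is negligible.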